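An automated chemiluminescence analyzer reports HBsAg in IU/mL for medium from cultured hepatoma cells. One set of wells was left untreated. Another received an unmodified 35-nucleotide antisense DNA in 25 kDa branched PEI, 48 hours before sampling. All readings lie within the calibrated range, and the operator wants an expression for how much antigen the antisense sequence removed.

Let U be untreated output. Short DNA packaged in branched PEI can itself reduce secretion, leaving a fraction b, roughly half. Targeting leaves a further fraction s. Assuming these multiply, the treated reading is T = Ubs, so 1 − T/U mixes both effects.

A non-targeting complex matched in length, strandedness, backbone, dose and PEI ratio gives C = Ub. Specific knockdown is therefore 1 − s = 1 − T/C.

Free PEI, free oligo and plasmid complexes have b near 1 and cannot supply C. Because b is sparsely documented, measure it locally, and cross-check s with another carrier.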